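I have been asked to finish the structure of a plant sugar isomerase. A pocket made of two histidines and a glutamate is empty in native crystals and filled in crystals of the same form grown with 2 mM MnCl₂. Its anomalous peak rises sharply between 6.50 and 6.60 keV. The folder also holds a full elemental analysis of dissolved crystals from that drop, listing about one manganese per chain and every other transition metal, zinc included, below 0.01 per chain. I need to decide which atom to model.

The elemental analysis is what matters here, because it was done on the crystals themselves. Anything they picked up from the protein preparation, the tubes or the reagents would have been counted.

Histidine and carboxylate pockets can collect stray zinc, which generally binds them more tightly than manganese does. That can happen even when the pocket fills only with MnCl₂, and a rise at the manganese edge would not expose it. If I had only a purity certificate for the salt, I would want data on both sides of the zinc edge.

These crystals, however, contain too little of any competitor to fill more than about one pocket in a hundred. The ordinary reading holds, and the existing edge data place the manganese in this pocket.

I will model Mn²⁺, refine its occupancy and B-factor, and inspect the ligand distances and residual density. The methods section will cite the edge data and the analysis together. I do not need to request more beamtime.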